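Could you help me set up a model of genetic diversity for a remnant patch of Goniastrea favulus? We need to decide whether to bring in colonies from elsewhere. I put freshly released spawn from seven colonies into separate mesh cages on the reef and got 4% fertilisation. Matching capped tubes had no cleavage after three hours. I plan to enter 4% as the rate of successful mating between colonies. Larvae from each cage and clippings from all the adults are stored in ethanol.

Your species is a hermaphrodite that can fertilise its own eggs, so the whole 4% could be selfed. Your model would then predict genetic mixing where each offspring actually loses about half its parent's heterozygosity. The capped tubes cannot exclude this, because selfing may start hours after you scored them.

Genotype the stored larvae and adults at several hundred filtered SNPs. Run parentage with selfing permitted and mothers among the candidate fathers, allowing for typing errors and unsampled sires. Confirm that larvae called outcrossed carry non-maternal alleles.

For each cage, multiply fertilisation by the outcrossed share of genotyped larvae. Use that as your mating input, and model selfed offspring separately. If none of n larvae is outcrossed, try shares from zero to 3/n, an approximate 95% limit that is optimistic with seven mothers. Meanwhile, see whether the transplant decision changes between 0% and 4% outcrossed fertilisation.

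We know little about how often selfing dominates or comes late, so read your tubes again at six hours next season.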